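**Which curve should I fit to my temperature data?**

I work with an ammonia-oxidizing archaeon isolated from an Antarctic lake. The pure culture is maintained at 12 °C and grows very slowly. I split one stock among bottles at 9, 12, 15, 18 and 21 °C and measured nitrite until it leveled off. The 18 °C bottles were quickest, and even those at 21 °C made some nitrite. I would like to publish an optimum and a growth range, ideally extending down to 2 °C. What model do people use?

Hold off on fitting until you know the rates are stable. An organism like yours can lead at 18 °C in its first bottle and still be unable to live there indefinitely. Both your optimum and your upper limit could be several degrees too high.

A passage gives about log2(1/f) doublings, where f is the inoculum fraction. At 20%, that is just 2.3. Slowing can continue into the third passage, so one acclimation transfer is insufficient. Accumulating heat damage is a possible but untested cause. The evidence is limited to a single strain, so test yours as follows.

1. Set up triplicates from one active culture, using 1 mM ammonium and a 20% inoculum taken at 600–700 µM nitrite. Assay nitrite immediately. Keep your 3 °C spacing and add the colder treatments.
2. Sample about twice a week at the warm end and every two to four weeks at the cold end.
3. Take each rate from the exponential slope of ln(nitrite) versus time. Note final nitrite too. Earlier, lower plateaus with increasing warmth indicate inhibition.
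4. Most importantly, propagate 15, 18 and 21 °C, plus the 12 °C control, through **at least three passages**. Always transfer at the same nitrite concentration and dilution, and note any line that stalls before reaching it.
5. Graph rate by passage. Drop temperatures where rate or final nitrite keeps declining relative to 12 °C. Keep transferring if you cannot tell.
6. Publish the fastest stable temperature as the optimum, even if it is also the warmest stable one. List short-lived activity separately, and model only settled rates. If 18 °C holds its pace and its lead, your original answer stands.

Allow a year or more for the cold treatments. Check small nitrite gains against uninoculated medium and for evaporation, and count cells before claiming growth at either extreme.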